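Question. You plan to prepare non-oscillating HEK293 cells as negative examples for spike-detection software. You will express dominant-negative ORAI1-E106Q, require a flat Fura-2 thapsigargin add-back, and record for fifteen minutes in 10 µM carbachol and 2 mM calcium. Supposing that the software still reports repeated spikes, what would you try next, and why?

Model answer. The negative standard is an impaired system assumed to be inactive. Where demand is small, impaired machinery may still meet it. An overproduced, crippled biotin-synthesis enzyme can support E. coli growth because the cells need only traces of biotin.

Similarly, entry too slight to register probably keeps these stores supplied. The spikes may be real, and tuning them away would teach the software to miss true events.

A flat add-back is no proof of full inhibition. E106Q can leave HEK293 cells oscillating, although it largely stops HSG salivary cells. I would leave the software alone, record control, mutant and ORAI triple-knockout cells together, and treat the mutants with 5 µM Gd3+. Loss of spiking would implicate residual entry. My negative examples would come from the knockout, after any initial spikes.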